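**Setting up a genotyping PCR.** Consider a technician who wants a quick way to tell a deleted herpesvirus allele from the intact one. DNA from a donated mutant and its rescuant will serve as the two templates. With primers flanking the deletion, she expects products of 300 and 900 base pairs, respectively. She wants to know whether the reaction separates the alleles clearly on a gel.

The checks a control needs depend on its job. When a mutant and rescuant are used to assign a phenotype to a gene, their whole genomes matter, because supplied partners can differ by about a dozen protein-altering mutations at other sites. In this case they are only templates. Distant coding changes do not alter the product between the primers, so verifying the target region is sufficient.

First, sequence that region in both templates, including the primer sites and deletion junction, and confirm the predicted lengths. Next, amplify each template separately, alongside an equal mixture and a no-template control. Allow enough extension time for the longer product. Run the reactions beside a size ladder on a 1.5% agarose gel.

Each template should give one band of its predicted size, the mixture should give both, and the blank should give neither. Shorter products often amplify more readily, so band brightness should not be read as allele proportion. With that pattern, the technician should adopt the assay without sequencing either complete genome.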